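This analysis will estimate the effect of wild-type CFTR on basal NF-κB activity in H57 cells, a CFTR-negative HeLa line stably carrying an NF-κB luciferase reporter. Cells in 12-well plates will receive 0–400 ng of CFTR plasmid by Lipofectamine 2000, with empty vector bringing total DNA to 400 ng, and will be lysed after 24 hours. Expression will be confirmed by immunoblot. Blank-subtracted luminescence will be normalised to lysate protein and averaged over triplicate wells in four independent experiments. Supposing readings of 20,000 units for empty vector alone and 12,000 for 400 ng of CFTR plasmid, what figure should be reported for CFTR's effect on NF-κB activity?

The figure to report is a 40% reduction in basal NF-κB reporter activity with 400 ng of CFTR plasmid. The normalised readings give 12,000/20,000 = 0.60 of the empty-vector value.

This ratio will be calculated within each experiment from the triplicate means. The four ratios will then be summarised with a 95% confidence interval, calculated on the log scale, with n = 4. Intermediate doses will be plotted in the same way, alongside the immunoblot, to show how suppression tracks CFTR expression.

One could ask whether simply making an extra protein would burden the cells enough to lower luciferase. To explain this result, that burden would have to remove about two-fifths of reporter output per unit of protein across the whole well, which is unlikely here. The top dose is only about a quarter of the usual DNA load for a 12-well transfection, and the reporter is stably carried, so it is less exposed to competition than a co-transfected plasmid would be. Total DNA is matched, and protein normalisation accounts for differences in cell mass. Any stress from membrane protein accumulating in the endoplasmic reticulum would also tend to activate NF-κB, working against the observed decrease.

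The result will therefore be stated as wild-type CFTR expression lowering basal NF-κB activity in H57 cells by 40% at 24 hours, averaged over the whole culture.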